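In HepG2 liver cancer cells, RNA for the chromatin enzyme NSD1 is barely detectable, although most cells make it. Someone who knocks it down and sees no change may blame the transfection and keep optimizing, when there was probably almost nothing to remove.

Yeast geneticists can be similarly disappointed by a gene that should kill spores lacking it. Their stock may have acquired an antidote, probably through sequence copied into a related gene, so the killer seems weak. In both fields, an apparent failure of the experiment originates in the stock's own genome.

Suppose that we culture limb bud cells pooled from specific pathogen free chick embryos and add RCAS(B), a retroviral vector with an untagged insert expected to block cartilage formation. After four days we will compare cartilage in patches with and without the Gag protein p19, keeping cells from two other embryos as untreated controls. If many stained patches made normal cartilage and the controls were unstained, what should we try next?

Before raising the dose, examine the assumption that the starting cells contribute nothing, since a stock's quirks readily pass for weak treatment. As in HepG2, the intended manipulation may never have happened in the cells being scored. As in yeast, a resident relative of the tested element may be responsible, although here it would imitate the marker without opposing the insert.

Inherited proviruses commonly make Gag in certified chick embryos, in patches resembling infected clones. Uninfected cartilage could thus discredit a working construct. Flockmates vary, so two negative donors cannot clear the pool. The evidence comes from heads, so in limb cultures this remains a suspicion.

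Next, include untreated wells from the same pool, and map infection with subgroup B envelope antiserum or a B-specific gp85 probe, validated on infected and untreated cells. The inherited loci are subgroup E, so endogenous patches should be Gag-positive but envelope-negative. Rescore cartilage by envelope signal, checking insert expression separately.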